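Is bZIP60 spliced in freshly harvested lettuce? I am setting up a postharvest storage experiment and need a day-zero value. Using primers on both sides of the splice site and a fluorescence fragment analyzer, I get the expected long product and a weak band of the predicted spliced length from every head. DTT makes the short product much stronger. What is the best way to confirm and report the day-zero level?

Most people would repeat the PCR with water and no-RT controls. Those cannot expose a spliced-size artifact made from unspliced template, which PCR across bZIP60's double hairpin can produce consistently. That is known in Arabidopsis, so test lettuce yourself. Amplify replicate genomic DNA beside your cDNA, under identical conditions and with similar unspliced input. Subtract its short-product signal, accepting only samples over three standard deviations above the genomic mean. If detecting that product saturates the long one, skip percentages and give background-corrected copies per microgram from a spliced RNA standard curve.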